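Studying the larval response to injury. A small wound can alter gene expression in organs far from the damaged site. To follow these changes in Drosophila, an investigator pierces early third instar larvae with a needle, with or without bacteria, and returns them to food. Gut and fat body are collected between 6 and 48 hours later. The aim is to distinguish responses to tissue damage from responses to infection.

The most consequential choice is the liquid surrounding the animal. PBS seems natural, but the larval body is under pressure, and a puncture in buffer regularly releases the very organs to be studied. A finer needle is no reliable remedy, and aqueous bacterial suspensions should be assumed to carry the same risk. Wounding is therefore performed under mineral oil, which keeps the organs in place.

A 50 µL pool of oil is laid on roughly eight layers of parafilm. Larvae destined for infection are first rinsed and dipped briefly in concentrated bacteria, acquiring a coat that remains infectious under oil. For Enterococcus faecalis, an OD600 of 10 in PBS has served, while other species require dose testing. Sterile injury and unwounded groups enter clean oil directly.

The submerged larva is pierced laterally in abdominal segment 7 or 8 with a tungsten needle about 1 µm across at the tip. Every group, wounded or not, then spends ten minutes in oil on ice, which probably quiets contractions as sealing starts. Recovery takes place on fresh food, and wounded animals are sampled only if a melanized clot marks the puncture.

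Both controls belong at every time point, since injury alone induces immune genes and can mimic the effects of infection on lipid metabolism transcripts. Infection is verified by bacterial 16S rRNA, normalized to a host transcript and compared with the gut flora background of uninfected larvae.

Support for oil is qualitative, its mechanism is untested, and its benefit is not established for other stages or microinjection. A pilot should score extrusion after chilling and survival the following day, with extruded animals discarded. Frequent extrusion calls for checking oil coverage first and needle depth second.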